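Read hastily, a dim stain for the fat transporter CD36 marks a cell that imports little fat. Yet among chilled macrophages from the mouse abdomen, the dimmer subset takes up more fatty acid once warm, possibly by bringing hidden transporter to its surface. An amount seen in one place need not reveal the traffic through it.

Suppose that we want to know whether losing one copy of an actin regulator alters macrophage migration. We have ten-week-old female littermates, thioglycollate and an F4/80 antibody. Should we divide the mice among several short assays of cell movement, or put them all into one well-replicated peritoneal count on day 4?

The second option infers movement from a standing amount. Such amounts depend on departures as well as arrivals, so they can match while the flows differ.

| Part | Fat uptake | Migration |
|---|---|---|
| Snapshot | Surface CD36 | Day-4 count |
| Unseen | Possible internal store | Cells that have left |
| Direct test | Warm uptake | Timed movement |

The match is only in logic. The stain can reverse a ranking, whereas the count risks a false tie, and correcting it means measuring exit.

Choose the short assays. A normal late count can completely hide a migration defect, plausibly because sluggish cells both enter and leave slowly. Four days after 1 mL of 4% thioglycollate, randomize each genotype to intraperitoneal lipopolysaccharide (LPS, 1.25 µg), which triggers exit, or PBS. Lavage four hours later and compare the LPS/PBS count ratios. A higher mutant ratio suggests impaired exit. Whatever the counts show, also run a transwell assay on macrophages unexposed to LPS.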